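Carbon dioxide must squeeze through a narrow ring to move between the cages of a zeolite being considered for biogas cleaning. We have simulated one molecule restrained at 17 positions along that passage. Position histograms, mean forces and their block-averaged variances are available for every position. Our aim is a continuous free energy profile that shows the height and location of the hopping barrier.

We will estimate two noise variances jointly with the Gaussian process length scale and amplitude. Histogram free energies will share σf², and mean forces will share σd², each added to the corresponding diagonal of the kernel covariance. All four parameters will be sampled under broad log-normal priors. Block variances will serve only for comparison, because they omit kernel mismatch, and imposing them can drive the length scale down until the barrier is distorted. Since this approach has had little testing across materials, we will check well-sampled regions against a weighted histogram profile.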